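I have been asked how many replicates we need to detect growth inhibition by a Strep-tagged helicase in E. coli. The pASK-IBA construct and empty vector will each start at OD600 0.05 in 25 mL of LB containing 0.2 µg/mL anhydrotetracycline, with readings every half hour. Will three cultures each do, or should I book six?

That depends on the expected gap, and ours is measured from a control that also gets treated. If a control suffers too, the gap narrows. I remember this from transfection, where a supposedly harmless fluorescent tag can kill vulnerable cells, so dividing by it disguises their vulnerability.

My equivalent is the empty vector. Induced at inoculation, it can slow growth for unknown reasons, though the inducer leaves plasmid-free cells alone. Six replicates might just measure a shrunken difference precisely, and wrongly clear the helicase.

I'll start with three cultures each, grown to OD600 0.5 before being split into inducer and solvent. Provided the empty-vector halves track together, I'll compare doublings lost at two hours, and let that scatter set the final number.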